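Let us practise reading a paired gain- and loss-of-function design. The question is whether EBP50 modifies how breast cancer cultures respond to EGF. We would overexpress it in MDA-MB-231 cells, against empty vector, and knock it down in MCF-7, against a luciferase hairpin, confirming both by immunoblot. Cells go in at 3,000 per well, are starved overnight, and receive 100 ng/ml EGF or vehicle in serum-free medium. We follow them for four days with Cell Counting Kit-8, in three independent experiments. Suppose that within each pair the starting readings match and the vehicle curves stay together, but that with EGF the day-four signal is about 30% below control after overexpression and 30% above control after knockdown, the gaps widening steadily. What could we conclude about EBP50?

If this result misled you despite good immunoblots and matching controls, the likeliest weak step would be converting colour into cell number. Cell Counting Kit-8 measures cellular reducing activity, so EBP50 could change the signal per cell. However, a general metabolic effect should also separate the starting readings or the vehicle curves, and it does neither. To explain everything, it would have to be specific to EGF, build steadily to about 30%, and reverse with the direction of manipulation in two different lines. That is possible, but accumulating differences in cell number are more likely. Even that metabolic explanation would still mean that EBP50 modifies the EGF response.

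The other thing an immunoblot cannot see is an unintended effect of a construct, such as a hairpin silencing another gene or overexpression causing stress. General toxicity should have shown up in the vehicle wells. You would instead need two unrelated artefacts, both dependent on EGF and happening to point in complementary directions, which is much less economical than an effect of EBP50. The lines differ in many ways, but each is compared with its own control, so those differences do not create the gaps. They only mean that the matching sizes of the two effects carry no special significance.

You could reasonably conclude that EBP50 restrains the response of these cultures to EGF, most likely by limiting the EGF-dependent increase in viable cells. Raising it weakens the response in MDA-MB-231, and lowering it strengthens the response in MCF-7, at this dose in serum-free medium. The curves do not distinguish division from survival or establish direct action on the receptor. If you want to claim proliferation specifically, cell counts with EdU incorporation and a death marker would settle that.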